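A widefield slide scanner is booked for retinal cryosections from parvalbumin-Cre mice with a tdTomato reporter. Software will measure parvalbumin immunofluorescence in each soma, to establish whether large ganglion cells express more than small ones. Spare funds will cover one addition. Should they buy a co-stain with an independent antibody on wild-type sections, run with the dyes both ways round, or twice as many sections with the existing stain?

Background-subtracted signal equals protein level times the stain's apparent response in that cell type. Therefore:

Measured large/small ratio = true ratio × response ratio.

Extra sections sharpen this product without separating its factors. Nor can you assume equal responses, since large ganglion cells can appear dim under one parvalbumin stain and bright under another.

An independent antibody supplies a second ratio from the same cells, and agreement supports an expression difference. Swapping dyes shows whether any mismatch follows reagents or detection, while wild-type tissue removes reporter light. Fund the co-stain.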